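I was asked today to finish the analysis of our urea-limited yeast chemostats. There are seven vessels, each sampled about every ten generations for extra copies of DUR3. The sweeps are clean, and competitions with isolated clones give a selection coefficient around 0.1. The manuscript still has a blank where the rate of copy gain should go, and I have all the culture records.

That advantage makes me wary of Wright–Fisher. Even with effective size matched, it could reproduce our sweeps and agree with the competitions while quadrupling the rate, since mistimed dynamics get absorbed there. Its error bars wouldn't cover the truth either.

I'll fill the blank by fitting stochastic chemostat simulations that start at inoculation and track urea, divisions, outflow and mutations. I'll also run Wright–Fisher on synthetic chemostat sweeps with rates I choose. Fourfold is only loosely established, and recovered rate over chosen rate will give the divisor for our setup.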